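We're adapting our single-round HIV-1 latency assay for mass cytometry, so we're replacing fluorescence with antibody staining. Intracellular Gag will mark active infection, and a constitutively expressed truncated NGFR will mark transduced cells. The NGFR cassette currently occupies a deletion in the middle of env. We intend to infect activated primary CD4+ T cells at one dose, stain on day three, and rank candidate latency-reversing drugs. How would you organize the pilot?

Start with the construct, because changing the detector leaves its biology unchanged. Your NGFR cassette is inside the tat/rev intron and can sharply reduce both products. Low Tat weakens transcription, and low Rev limits export of the RNA encoding Gag. Cells then look latent, and useful drugs can look ineffective.

1. Relocate the cassette past the second tat and rev coding exons, around the env/nef junction. This matters most and is worth the loss of Nef. Retain an internal env deletion, and preserve the splice sites, Rev response element, polypurine tract, and 3′ LTR.

2. Transfect the reporters alongside their unmodified parent. Quantify spliced tat/rev relative to gag by RT-qPCR, then assay tat and rev individually. Even downstream insertion can disturb their balance.

3. Infect over a dose range. Divide Gag-positive, NGFR-positive counts by all NGFR-positive counts, and plot this active fraction against the percentage expressing NGFR. It climbs with inoculum, probably because multiple proviruses contribute Tat. Compare constructs only where infection levels overlap, using Deming regression because both axes carry error.

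4. Collect samples beyond day five. Many cells that are silent on day three may simply be slow to express.

5. Provide Tat and Rev separately in trans. Tat should raise the active fraction and flatten the dose curve, while Rev should mainly restore Gag output after stimulation.

6. Try ordinary stimulation, such as PMA with ionomycin. A poor response together with scarce tat/rev RNA suggests a defective construct. Success with an activator plus a histone deacetylase inhibitor does not clear it, since that combination can mask Tat deficiency.

The evidence covers few reporters and is inconsistent between labs, so let these checks decide for your backbone. A size-matched intronic insert is an unproven fix, because intron length and promoter interference have not been separated. Nef loss may also matter in primary cells. If you need Nef, validate that design against its parent before ranking drugs.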